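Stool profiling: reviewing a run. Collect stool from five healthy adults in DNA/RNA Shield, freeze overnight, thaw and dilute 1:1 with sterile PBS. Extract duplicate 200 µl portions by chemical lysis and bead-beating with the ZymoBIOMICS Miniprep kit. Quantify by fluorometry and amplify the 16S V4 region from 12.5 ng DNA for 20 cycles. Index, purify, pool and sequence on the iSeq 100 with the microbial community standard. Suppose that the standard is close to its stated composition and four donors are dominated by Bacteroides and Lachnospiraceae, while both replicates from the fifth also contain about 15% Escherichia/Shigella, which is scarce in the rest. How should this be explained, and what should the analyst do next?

Let's start with what this workflow was built for: microbe-rich material such as stool, stabilized at collection. It relies on the community staying fixed, on cells breaking open reasonably evenly, and on sample DNA swamping any background. We can ask whether the fifth sample meets those conditions.

Growth after collection is the first thought, because Escherichia multiplies readily in unpreserved stool. Going from 0.1% to 15% would take roughly seven or eight doublings. But this stool went into Shield, which inactivates the bacteria, and was then frozen. Adding PBS afterwards won't revive them. We would need hours of delay before preservation, or a badly mixed lump left warm, and nothing here suggests either.

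Could it be contamination? Escherichia DNA does occur in reagents, but it matters mainly when template is scarce. Our 12.5 ng represents roughly a few million bacterial genomes, so a contaminant would have to contribute hundreds of thousands. It would also have to reach both portions from one donor while sparing the other donors and the standard, which is very unlikely.

Finally, could the method inflate the proportion? E. coli lyses easily and has seven 16S copies, so its share of reads may somewhat exceed its share of cells. However, we bead-beat every sample, the standard looks right, and a shared bias of perhaps twofold cannot create such a large difference in one person.

So we should read this as a real, donor-specific abundance of Escherichia/Shigella on the day of sampling. It is high for a healthy adult but plausible, and most likely represents commensal E. coli. V4 cannot separate Escherichia from Shigella or establish pathogenicity. The analyst should keep the sample, report about 15% of reads at that group level, and continue the analysis. A fresh stool sample is needed only if we want to know whether it persists.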